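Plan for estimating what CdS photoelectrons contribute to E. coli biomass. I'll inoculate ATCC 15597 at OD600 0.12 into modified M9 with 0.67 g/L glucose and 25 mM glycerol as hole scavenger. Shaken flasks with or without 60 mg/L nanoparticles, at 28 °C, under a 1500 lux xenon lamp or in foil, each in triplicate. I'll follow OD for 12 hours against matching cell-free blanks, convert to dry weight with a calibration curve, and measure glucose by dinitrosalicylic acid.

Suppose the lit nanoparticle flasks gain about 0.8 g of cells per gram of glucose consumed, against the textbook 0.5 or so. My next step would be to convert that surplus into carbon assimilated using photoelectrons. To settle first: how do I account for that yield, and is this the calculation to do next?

The yield counts only glucose, but E. coli also grows on glycerol. At 25 mM, glycerol supplies 2.3 g/L, or 75 mM carbon, against about 22 mM carbon from glucose. Glucose represses glycerol use only while it lasts, and this small amount should run out well within 12 hours. The DNS assay will not register glycerol consumption.

The surplus is about 0.3 × 0.67 = 0.2 g/L of cells. At roughly 0.5 g/g, that takes only 0.4 g/L of glycerol, under a fifth of the supply. Photoelectrons supply no carbon themselves, and this strain has no autotrophic CO2 fixation pathway.

The foil and particle-free flasks also contain glycerol, so they may exceed 0.5 too. Even an advantage in the lit CdS flasks could reflect faster use of glycerol or its photo-oxidation products.

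I should not convert the surplus into photoelectron-driven assimilation, because glycerol can readily explain all of it. Next I will measure glucose, glycerol and acetate by HPLC, add glycerol-only flasks, and compare biomass per total carbon consumed across all four conditions.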